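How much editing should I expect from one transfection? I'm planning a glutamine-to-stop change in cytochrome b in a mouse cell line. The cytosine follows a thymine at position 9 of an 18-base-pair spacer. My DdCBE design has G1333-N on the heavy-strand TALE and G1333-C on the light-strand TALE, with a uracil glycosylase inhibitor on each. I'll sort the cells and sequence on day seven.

Best answer: That depends on how your two unequal enzyme halves are placed relative to the strand you need changed. A split editor of this type has a preferred strand, and exchanging the halves shifts the preference, probably by turning the enzyme relative to the helix.

Glutamine stops are made on the coding strand, which for cytochrome b is the light strand. Your arrangement favours heavy-strand cytosines. Expect less editing than the site can give, by an amount that can't be predicted, and don't read a low number as a bad site.

Move G1333-C to the heavy-strand TALE, so that it is on the arm recognizing the strand opposite your cytosine, and give G1333-N to the light-strand TALE. Keep your present design as the day-seven comparison. After screening TALE pairings in the better orientation, a good pair can reach roughly 40–70% in one round. Active pairs tend to make more stray edits, so sequence the whole mitochondrial genome. A 3′ ribozyme, T2A linkage or both can bring those near background, possibly at some cost to your yield.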